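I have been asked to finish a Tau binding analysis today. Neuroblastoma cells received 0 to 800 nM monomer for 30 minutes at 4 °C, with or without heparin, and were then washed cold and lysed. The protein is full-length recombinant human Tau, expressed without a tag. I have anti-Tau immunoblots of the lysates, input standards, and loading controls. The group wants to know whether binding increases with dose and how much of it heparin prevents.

Is there any reason this reagent would misrepresent Tau? I would worry if it carried something bulky, such as APEX2, on its N-terminus. That can eliminate cell binding even with the repeats intact, probably by obstructing a nearby membrane-binding region. In that case I would want a C-terminal fusion and a comparison of both orientations before interpreting anything.

But this Tau has no tag, and the antibody meets it only after lysis. Nothing was attached to its N-terminus while it bound the cells. There are no orientations to compare, so I can do the ordinary analysis.

I will use the input standards to check that the bands are in the linear range, normalize to the loading controls, and subtract the matching zero-dose lane to remove the cells' own Tau. Then I will plot retained protein against concentration for each replicate. Wherever binding is clearly above background, the fraction blocked is 1 − (corrected signal with heparin ÷ corrected signal without heparin). I will report the curves and those fractions, with their spread, as Tau's behavior on these cells.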